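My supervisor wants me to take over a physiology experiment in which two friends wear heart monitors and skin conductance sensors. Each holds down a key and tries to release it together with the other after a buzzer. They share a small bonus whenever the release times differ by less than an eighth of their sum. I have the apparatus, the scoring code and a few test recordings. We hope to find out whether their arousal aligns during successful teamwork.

How would I earn this bonus with the least thought? I would let go the instant I heard the buzzer, and so would my friend. Our times would usually be close enough, and the supposed teamwork would amount to two separate reaction tests. Merely omitting speed from the instructions leaves that route open.

I need the window to close in gradually on hasty releases. For each time T, in seconds from the buzzer, I will calculate A = (exp(T) − 1)/2.5 if T is under 1.6, and keep A = T otherwise. The bonus will require |T1 − T2| < (A1 + A2)/8. Only the window changes, because shrinking the difference as well would undo the penalty. The friends will hear that releasing quickly makes winning harder, but nothing about the arithmetic or where it switches. I will also give them time to plan each round.

This only weakens the shortcut, and labs have not had uniform success with it. I will try both racing and coordinating instructions on our apparatus, then narrow the fast windows further if racing pays equally well.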